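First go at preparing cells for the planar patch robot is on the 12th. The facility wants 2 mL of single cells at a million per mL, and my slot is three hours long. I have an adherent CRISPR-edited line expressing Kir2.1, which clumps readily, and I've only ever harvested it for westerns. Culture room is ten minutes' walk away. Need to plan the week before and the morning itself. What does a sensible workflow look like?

Rehearse once the week before, including the walk, checking clumping and viability over three hours. Confirm the facility's suspension solution and whether they have a shaker. Split two or three days ahead into three T75s, aiming for 60 to 70% confluence, since overgrowth worsens clumping.

Start an hour before your slot. Rinse two flasks with calcium-free, magnesium-free PBS and add 2 to 3 mL Accutase each for 5 to 10 minutes at 37°C, without scraping. Dilute, triturate gently and spin at 100 to 200 g for three minutes. Resuspend in HEPES-buffered serum-free medium, pass through a 40 µm strainer and count, aiming for 4 mL at a million per mL and over 90% viability.

Carry them at room temperature and mix gently before loading. Keep the third flask for a fresh harvest midway.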